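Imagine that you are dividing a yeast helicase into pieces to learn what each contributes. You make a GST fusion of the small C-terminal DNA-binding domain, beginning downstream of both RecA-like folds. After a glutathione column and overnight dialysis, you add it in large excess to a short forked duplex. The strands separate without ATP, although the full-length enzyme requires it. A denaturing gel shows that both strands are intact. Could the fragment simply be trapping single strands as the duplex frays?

It could, and that is the explanation to pursue. With some shortened helicases I would ask you to hold off. A construct containing the motor core can apparently stay loaded with nucleotide during purification, so that a reaction with no added ATP still has fuel. For such a protein, you would compare its A260/A280 with the parent's, extend the dialysis and see whether a need for ATP emerged.

But look at where we cut. The ATP site lies between the two RecA-like folds, and our fragment has neither. It lacks both the pocket that would hold the nucleotide and the motor that would use it. More days in a dialysis bag would not address our question.

So we do the ordinary binding experiments. The intact strands already argue against a nuclease. Measure the fragment's affinity for single-stranded and duplex DNA, then titrate it into the separation assay, with GST alone as a control. Passive melting predicts a preference for single strands, a need for enough protein to coat them, and less opening of longer, more stable duplexes.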